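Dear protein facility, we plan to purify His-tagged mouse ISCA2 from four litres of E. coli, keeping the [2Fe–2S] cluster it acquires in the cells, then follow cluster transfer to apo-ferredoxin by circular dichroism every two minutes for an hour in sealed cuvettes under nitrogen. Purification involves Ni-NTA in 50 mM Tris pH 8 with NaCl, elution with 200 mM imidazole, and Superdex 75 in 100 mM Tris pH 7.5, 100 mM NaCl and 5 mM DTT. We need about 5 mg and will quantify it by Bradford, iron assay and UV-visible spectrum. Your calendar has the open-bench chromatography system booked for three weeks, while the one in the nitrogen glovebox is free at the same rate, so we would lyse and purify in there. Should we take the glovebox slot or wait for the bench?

The aim is to keep the cluster that ISCA2 acquires in the cells, and excluding oxygen generally helps with that. Could glovebox protein nevertheless be a worse starting material than bench protein? A-type proteins can also bind [4Fe–4S] clusters, so nitrogen might preserve a species that air would destroy. Nothing here says that will happen, though, and the planned spectrum and iron-to-protein ratio should flag a substantial mixture. The cluster might also emerge more reduced, with weaker visible bands, but that would show up in the same measurements. Neither possibility makes uncontrolled air exposure preferable.

Nickel resin and 200 mM imidazole could cost some cluster, but they are the same on either system. DTT enters only at gel filtration, so it will not reduce the nickel column. Yield from four litres depends mainly on expression, and waiting does not make 5 mg more likely. A box can run warm and make lysis awkward, but ordinary chilling and degassed buffers cover those practicalities.

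For the transfer experiment, I am comparing later CD spectra with the starting one, so I want the donor to change only because ferredoxin is there. Protein purified in air could bring dissolved oxygen and damaged clusters into the sealed cuvette, adding drift over the hour. Protein purified under nitrogen is already in the assay atmosphere. DTT can assist cluster exchange, which bears on how the mechanism is interpreted, but it would be present by either route and does not affect this booking.

I find nothing that the bench offers in return for three weeks of delay at the same price. I am confident in taking the glovebox slot and lysing and purifying there as planned.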